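Dear student,

Fluorescent fusions are meant to show where proteins go. Yet an overproduced mutant kinase can gather at the tips of cilia when joined to GFP, and not when joined to a red protein. GFP's weak self-association may be responsible, and replicate clones simply repeat the pattern.

Dyes on the guide RNAs that direct Cas13 to a transcript are similarly treacherous. On the end that the protein grips, a dye can prevent imaging, probably by disturbing recognition or folding. On the other end it helps. In both cases, the label changes what we hoped to watch.

Now consider your plan.

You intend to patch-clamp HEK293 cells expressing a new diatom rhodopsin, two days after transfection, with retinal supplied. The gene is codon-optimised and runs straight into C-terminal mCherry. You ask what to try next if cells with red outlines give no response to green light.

Your verdict would rest on one decorated version, and decoration can alter function without hiding the molecule. Here mCherry corresponds to the GFP or dye, and might make an active pump look dead.

In oocytes, a direct C-terminal fluorescent protein or even a small epitope can abolish photocurrent. That comes from essentially one rhodopsin, so in your cells it is a suspicion. Still, another colour would be a weak test. Record untagged protein, using a separate transfection marker. In case delivery is limiting, also build a version with an N-terminal targeting leader and the Kir2.1 Golgi trafficking signal between rhodopsin and mCherry. Test both beside the original before reporting a negative. Current restored by tag removal alone would implicate the tag.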